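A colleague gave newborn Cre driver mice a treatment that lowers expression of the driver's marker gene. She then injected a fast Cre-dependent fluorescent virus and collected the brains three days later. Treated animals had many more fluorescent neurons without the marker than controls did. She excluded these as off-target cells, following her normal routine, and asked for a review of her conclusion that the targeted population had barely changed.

Such cells can appear when neurons lose detectable marker transcript and protein but still contain enough Cre to recombine the virus. Her exclusion may therefore have removed the very neurons that responded. She should stain treated and control tissue from the injection age for Cre alongside marker protein, and separately alongside transcript. Extra Cre-positive, marker-negative cells, with unchanged Cre totals, would show that affected neurons were reachable. Provided Cre-negative animals show little leak, she should restore the excluded cells. How long Cre remains is unknown, so tissue from another age cannot substitute.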